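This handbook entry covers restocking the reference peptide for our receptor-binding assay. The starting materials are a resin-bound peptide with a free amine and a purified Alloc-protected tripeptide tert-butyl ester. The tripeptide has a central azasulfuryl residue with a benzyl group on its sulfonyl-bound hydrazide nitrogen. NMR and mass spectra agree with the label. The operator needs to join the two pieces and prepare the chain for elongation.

1. Check the sulfonyl-bound hydrazide nitrogen. When it carries hydrogen, activation can split the fragment and leave only the N-terminal residue on the resin. Here it carries benzyl, so ordinary direct coupling is appropriate and temporary protection is unnecessary.
2. Treat the ester with 1:1 TFA/dichloromethane for 1.5 hours to free the acid. Evaporate thoroughly, because leftover TFA interferes with coupling.
3. Shake the resin with the acid, DIC and HOBt, at 1.25 equivalents each, in DMF for 18 hours at room temperature. The small excess conserves the fragment.
4. Cleave a few beads and confirm the product by LC-MS, since a color test cannot establish identity.
5. Cap with acetic anhydride so that unreacted chains cannot grow later.
6. Expose the N-terminus with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF, twice for 2 hours. No alkylation comes before this, because the side chain is already present.
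7. Wash with 0.5% sodium diethyldithiocarbamate to clear residual palladium, and continue the synthesis as usual.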